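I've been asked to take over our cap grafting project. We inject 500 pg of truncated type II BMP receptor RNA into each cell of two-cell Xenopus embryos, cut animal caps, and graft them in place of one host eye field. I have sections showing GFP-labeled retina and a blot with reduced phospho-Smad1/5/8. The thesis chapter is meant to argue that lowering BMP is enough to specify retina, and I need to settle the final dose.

My instinct is to inject more, but this receptor can suppress Activin/Nodal–Smad2 while BMP is only partly blocked. Losing both promotes retina, so I could be crediting BMP with a joint effect.

I'll go downward: 500, 250, 125, 60, 30 and 0 pg per cell, in three clutches. At stage 15, I'll blot phospho-Smad1/5/8, phospho-Smad2, both total Smads and a loading control. Phospho-Smad2 is faint, so I need phosphatase inhibitors and 20–75 µg of protein. Remaining activity is the treated phospho-Smad/loading ratio divided by the control ratio, provided totals hold steady.

Smad2 sets my ceiling. I'll take the strongest BMP inhibition that leaves phospho-Smad2 within control variation. If nothing qualifies, I'll switch reagents or write "dual inhibition." Labs disagree about this overlap, so my blots must decide.

Then I'll graft control, receptor, 100 µM SB431542 and combined groups.

If we move to adherent human embryonic stem cells, sustained dual blockade could repress eye-field genes, so I'd first compare cultures with and without Activin/Nodal inhibition.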